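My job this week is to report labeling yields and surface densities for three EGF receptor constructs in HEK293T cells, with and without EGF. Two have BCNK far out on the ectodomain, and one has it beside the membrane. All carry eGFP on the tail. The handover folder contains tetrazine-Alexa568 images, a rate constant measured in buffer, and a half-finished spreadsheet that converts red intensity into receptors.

It is tempting to fill the yield column with 1 − exp(−k[dye]t), which would give half to complete labeling. But on live cells the quick phase is over within two minutes, and what follows is far slower. I should expect nearer 20% at a good site, so that spreadsheet could undercount by up to fivefold, or more at a poor site.

Could I just drive it to completion? Probably not. Doubling dye won't double yield, going past about 1.6 µM may make the cells abnormal, and a longer soak or 37 °C won't add much. Even an apparent plateau wouldn't prove full labeling. The eGFP has to be my reference.

First, I'll pre-chill the cells and stain with 1.5 µM dye for 5 minutes, staying on ice to limit internalization.

Second, I need brightness values from fluorescence correlation spectroscopy in solution, with the same settings I use for imaging: B = count rate / particle number. Tetrazine quenches Alexa568, so that standard gets 30 minutes with 500-fold excess BCNK beforehand.

Third, I'll take equatorial photon-counting images of 15-40 cells per condition, avoid detector saturation, and draw a single membrane mask for all channels.

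Fourth, I'll work out N = mean counts / (pixel dwell time × B) and divide the green number by 0.8, since some eGFP is dark. Yield is then N(dye) / N(eGFP). Density is N(eGFP) / (πw₀z₀), from the lateral and axial focal radii.

For controls, I want negligible staining without BCNK and no trend of yield with expression. Saturating fluorescent EGF, corrected for unlabeled ligand, should read 100% occupancy on the receptor without BCNK. I'll titrate EGF on the mutants in case they bind more weakly.

All six conditions need their own measurement, since membrane proximity and bound ligand may lower yield. The 20% guide is thinly supported and not every lab sees the same, so I'll test it against my ratios before quoting it.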